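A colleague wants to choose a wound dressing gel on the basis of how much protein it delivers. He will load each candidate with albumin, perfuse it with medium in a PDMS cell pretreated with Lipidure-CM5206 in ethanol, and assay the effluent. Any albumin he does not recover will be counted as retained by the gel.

His accounting could reject a good gel, because PDMS coated from ethanol can still capture albumin, as plain PDMS does. Protein on the walls would be blamed on the dressing.

Depositing 0.5 wt% Lipidure-CM5206 from 1:9 (v/v) ethanol/chloroform cuts that adsorption and keeps working after several fixation, ethanol wash and heat sterilisation cycles. He should apply it in a fume hood, check a spare for swelling damage and dry it well.

He should switch solvents, measure recovery of an albumin standard without gel, and then compare the dressings.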